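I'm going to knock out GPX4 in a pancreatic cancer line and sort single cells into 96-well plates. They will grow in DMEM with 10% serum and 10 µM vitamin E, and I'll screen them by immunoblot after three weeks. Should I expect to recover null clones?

Reply: Yes. You are choosing a protectant from a pathway diagram, which works only if it blocks the death that actually occurs. One step upstream, that can fail. GCLC knockouts, which cannot make glutathione, can die mainly by apoptosis, and may need fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol to clone. Reports on them are mixed, so that needs checking in each line.

Your target, though, is GPX4 itself. Glutathione synthesis remains intact, and what you lose is the removal of lipid peroxides. These cells do die by ferroptosis, and vitamin E supports them. Keep it at 10 µM from sorting through expansion, and confirm your clones by immunoblot and sequencing as usual.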